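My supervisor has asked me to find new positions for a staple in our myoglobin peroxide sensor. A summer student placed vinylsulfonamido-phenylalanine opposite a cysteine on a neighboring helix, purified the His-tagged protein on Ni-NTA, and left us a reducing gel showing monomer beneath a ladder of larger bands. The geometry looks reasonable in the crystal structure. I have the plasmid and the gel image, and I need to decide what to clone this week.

Before moving anything, I should give this site a fair test. His tagging with nickel purification can yield such ladders even at good positions. The mechanism is unsettled and the evidence limited, so I will keep a tagged sample for comparison.

This week's cloning is just a TAA stop before the tag, since proteolytic removal could come after the damage. I will load the untagged lysate onto SP Sepharose in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, and run a gradient to 500 mM NaCl, avoiding fractions with truncated protein. The concentrated pool then needs a night near pH 8.5 to encourage closure before returning to pH 7.0.

If the ladder largely disappears, the preparation was the likely problem. This staple forms without a mass change, so I will look for leftover cysteine as a 57 Da gain after iodoacetamide. Vinylsulfonamide may close only about halfway at a sound site, in which case I will substitute chloroacetamide first. Melting temperature, heme content and peroxide response will decide whether we keep it.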